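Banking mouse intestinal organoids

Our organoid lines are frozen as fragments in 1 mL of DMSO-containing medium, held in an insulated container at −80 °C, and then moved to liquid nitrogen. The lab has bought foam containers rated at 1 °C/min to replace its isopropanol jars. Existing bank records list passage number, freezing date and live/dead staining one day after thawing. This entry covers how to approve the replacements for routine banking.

Approval based on the rating and a next-day stain could fill the bank with organoids that look alive but regrow poorly. Similarly rated containers can differ about threefold in cooling time, and injured cells may take days to die. The temperature record and the late assessment matter most.

1. Put a logging probe rated for −80 °C in a dummy vial holding 1 mL of freezing medium. Fill the other slots as for banking and seal the lid around the wire, because load and air leaks affect cooling.
2. Run the full procedure, including any refrigeration, recording every one to five minutes until the temperature settles. Do about four runs to reveal variation.
3. Plot each run and divide 30 °C by the minutes taken from −10 to −40 °C. Expect about 30 minutes. A fixed interval is needed because cooling slows near freezer temperature.
4. If cooling is too fast, add insulation or thermal mass, or change containers, and measure again. Reaching −80 °C within an hour is a warning.
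5. Write down a fixed load, starting temperature and shelf position, since the curve depends on them. Let the slowest run set the minimum hold before nitrogen transfer.
6. Freeze an expendable batch. At 24 and 96 hours after thawing, compare it with unfrozen fragments from the same batch for dead-cell fraction, cell number, outgrowth and a secreted product relevant to the line. Damage can show as late death, stalled growth or weak secretion.
7. If counting by imaging, multiply cell density by measured matrix volume, because a shrinking dome can mimic growth.
8. Approve the container when cooling is reproducible, viability holds, growth resumes and secretion accumulates. Recheck after changing the load or freezer.

Support for this procedure is limited and comes from stem cells in hydrogel, so rely on your pilot to establish what these organoids tolerate.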